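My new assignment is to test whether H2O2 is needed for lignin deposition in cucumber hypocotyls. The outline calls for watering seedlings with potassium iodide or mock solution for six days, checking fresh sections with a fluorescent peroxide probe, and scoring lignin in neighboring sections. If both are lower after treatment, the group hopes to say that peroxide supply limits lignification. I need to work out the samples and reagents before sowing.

I'll stain for superoxide as well as H2O2, with mocks for each, and I won't explain reduced lignin by peroxide loss alone. The outline treats potassium iodide (KI) as selective, but a dimmer peroxide probe tells me nothing about what else has moved.

In Arabidopsis petals, repeated KI pushes the superoxide signal up. The basis for that is slim, just one dye and images that weren't quantified. Labs don't all see the same thing, either: KI pushes superoxide staining down in Arabidopsis roots that are pathogen-exposed or overproduce ROS through mutation. Cucumber hypocotyl is neither system, so I can't presume a direction or count on no change.

My procedure will be as follows.

1. I'll harvest several seedlings per group after the actual six-day treatment, cutting at the same height so that the tissues are comparable.
2. I'll put separate fresh sections for each probe into 50 mM PBS, pH 7.4.
3. The superoxide sections get 30 minutes in 40 µM dihydroethidium (DHE), then imaging with 514 nm excitation and 520–600 nm emission.
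4. The H2O2 sections get 30 minutes in 10 µM CM-H2DCFDA and three PBS washes, then imaging with 488 nm excitation and 500–570 nm emission.
5. I'll lock the settings for each probe, measure corresponding regions in ImageJ, and express KI values relative to mock. Neither dye is wholly specific, so these are relative oxidation readings.
6. I'll follow a DHE change in either direction with nitroblue tetrazolium (NBT), because an effect on the dye itself could pass for superoxide. Both ROS changes then go in the report.
7. I'll follow a fall in the peroxide signal alone with a second scavenger, since that pattern makes the group's explanation more plausible without proving it.

Today I'll add DHE and NBT to the order and sow enough seedlings to run both fluorescent stains in both groups.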